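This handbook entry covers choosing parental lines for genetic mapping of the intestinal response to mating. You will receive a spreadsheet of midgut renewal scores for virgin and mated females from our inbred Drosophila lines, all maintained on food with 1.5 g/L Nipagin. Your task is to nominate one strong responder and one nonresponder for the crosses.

1. Read absolute virgin scores before ranking ratios. Microbial slime in virgin vials can accelerate renewal, making a responsive line look unresponsive.
2. Inspect fresh virgin cultures daily for film, because the spreadsheet cannot show food condition.
3. If film develops, remeasure both groups on 3 g/L Nipagin with matched solvent and transfers every one or two days. Verify clean food, survival and laying, since this dose has not been formally validated.
4. Nominate a nonresponder only if both groups stay low on clean food after confirmed mating. Otherwise, you risk mapping sensitivity to microbes.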